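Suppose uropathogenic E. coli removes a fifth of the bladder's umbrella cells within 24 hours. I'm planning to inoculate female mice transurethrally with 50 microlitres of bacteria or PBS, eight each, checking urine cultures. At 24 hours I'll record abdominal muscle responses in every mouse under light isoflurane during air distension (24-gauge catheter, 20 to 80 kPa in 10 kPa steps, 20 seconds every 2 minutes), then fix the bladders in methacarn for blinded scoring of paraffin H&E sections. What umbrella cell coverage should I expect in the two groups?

Let's follow the umbrella cells from the living bladder to the slide. We start with an almost continuous sheet, which a gentle 50 microlitre instillation should leave largely intact. By 24 hours, infection has sent a fifth of the cells into the urine, so we have about 80% coverage in infected mice and nearly 100% in controls.

Next we inflate every bladder, and here the units matter. One kPa is 7.5 mmHg, so 20 to 80 kPa is 150 to 600 mmHg. The usual range for this reflex is about 20 to 80 mmHg, and a mouse voids at a few tens of mmHg. Our first step is therefore nearly twice the usual noxious maximum and above arterial pressure. Umbrella cells accommodate filling by unfolding and adding membrane, but at these pressures we should expect torn junctions, detachment, bleeding and quite possibly rupture. Air might escape around the catheter, but then the delivered stimulus is uncontrolled. Losing just another fifth of the surface would match the whole infection effect, and this injury could easily exceed that.

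The detached cells then drain away or float off in the fixative. Methacarn and paraffin processing should preserve most of what remains, but H&E cannot tell us why a cell is missing. Nor can we simply subtract the control loss, because infected lining may tear more easily.

As written, we should expect patchy, probably extensive loss in both groups, with controls well below 100%, infected bladders below 80%, and some specimens unscorable. The 20-point difference would be distorted or obscured. We should check whether mmHg was intended and set the apparatus to 20 to 80 mmHg, or about 2.7 to 10.7 kPa. For coverage, we should use separate, undistended mice, where we can expect roughly 100% with PBS and 80% with infection.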